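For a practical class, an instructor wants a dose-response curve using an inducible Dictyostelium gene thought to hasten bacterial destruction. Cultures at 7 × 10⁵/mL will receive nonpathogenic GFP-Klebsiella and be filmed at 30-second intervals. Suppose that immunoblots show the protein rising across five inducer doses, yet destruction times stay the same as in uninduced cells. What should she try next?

Model answer: Failed induction is the obvious suspect, but the rising protein signal rules it out. More relevant is where the curve begins. A response that starts near the end of its measurable range looks flat however hard it is driven.

Uninduced amoebae at this density already eliminate the fluorescence in 3–5 minutes. Higher doses have very little time left to remove, so an active gene could be written off, and more inducer is unlikely to help.

She should make the zero-dose cells slower. Growth to 2–5 × 10⁶/mL can extend their half-life to approximately 17 minutes without noticeably reducing uptake. After testing uninduced cultures across that range, she should adopt the lowest density giving a 15–20-minute median and normal feeding. Every dose must then be harvested at that density, with seeding adjusted if induction changes growth. If the gene does hasten destruction in dense cells, survival should now shorten as its expression rises.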